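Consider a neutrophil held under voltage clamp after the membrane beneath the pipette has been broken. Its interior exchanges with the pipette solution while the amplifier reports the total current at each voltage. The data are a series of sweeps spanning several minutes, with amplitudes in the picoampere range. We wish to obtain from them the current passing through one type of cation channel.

After leak correction, the main contributions are

I(measured) = I(cation) + I(proton) + I(anion).

At strongly positive voltages, anion current comes chiefly from bath anions entering the cell. As a rough approximation,

I(anion) ∝ A × (1 − b) × ([chloride] + 0.16 × [gluconate]),

where A is the activation of LRRC8A-dependent channels, b is the fraction blocked, and 0.16 is gluconate's relative permeability.

A slightly hypertonic bath is meant to make A zero. However, dialysis raises A over minutes without swelling, which also defeats subtraction of an early baseline. Substitution is meant to make the last factor zero, yet 150 mM gluconate counts as roughly 24 mM chloride. Tens of picoamperes in chloride could therefore leave several in gluconate. Aspartate and methanesulfonate cannot be presumed better.

The procedure follows from these terms.

1. Keep A near zero with amphotericin perforated patch, if you can forgo delivering chelators or messengers and tolerate possible NADPH oxidase activation.
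2. Otherwise, the decisive move is to raise b. Bathe cells continuously in 100 µM NPPB, or try 10–20 µM DCPIB. Slow-acting tamoxifen eventually adds leak and should be avoided.
3. Limit the other factors by using mostly gluconate on both sides and keeping internal ionic strength, ½Σcz² for concentration c and charge z, around 150 mM. Exchanging salt for sugar increases A.
4. Suppress I(proton) with 100 µM free Zn²⁺, which does not touch I(anion). Supply extra zinc and calcium because gluconate binds both.
5. Verify that the blocker preserves I(cation), ideally in perforated cells.
6. Watch full-length pilot recordings for growing, instantaneous outward rectification without tails, sometimes sagging beyond +90 mV. Then return chloride to the bath, with free divalents fixed and junction potentials corrected. More outward current means b is below one.

Permeability predicts current only approximately, and the evidence for needing a blocker in gluconate is qualitative. The last step helps you judge whether the remainder matters beside your signal.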